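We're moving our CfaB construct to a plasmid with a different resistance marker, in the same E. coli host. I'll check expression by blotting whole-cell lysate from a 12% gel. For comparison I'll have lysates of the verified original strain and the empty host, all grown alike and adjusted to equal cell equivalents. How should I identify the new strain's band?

Whenever identity rests on two things travelling equally far, ask whether they travel in comparable mixtures, since unequal backgrounds can separate identical molecules. CfaB in lysate lags behind purified CfaB, so a pure standard can make a correct band appear too large. Such a standard has to be mixed into negative lysate before its position is trusted.

That error needs a difference in background, and you have none. Your reference is already in lysate from the same host, in the same amount, so any slowing will affect both bands equally.

Run the original strain, the new strain and the empty host next to one another, with a ladder. Accept the band near 15 kDa if it lines up with the original's and is absent from the empty host.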